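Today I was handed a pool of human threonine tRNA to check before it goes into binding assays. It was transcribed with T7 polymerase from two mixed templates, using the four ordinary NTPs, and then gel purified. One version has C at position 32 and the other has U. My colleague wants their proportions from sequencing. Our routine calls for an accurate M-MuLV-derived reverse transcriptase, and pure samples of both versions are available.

I should keep our routine enzyme and count the bases directly. Position 32 of a threonine tRNA gives me a moment's pause, because in cells it often carries m³C. With cellular RNA, general fidelity would be a poor guide. ProtoScript II, for example, is an M-MuLV derivative that reads through m³C while producing abundant C-to-T changes, which could pass for the U version.

This pool, however, was made from ordinary NTPs and has never met a methyltransferase. There is no m³C to miscopy, so accuracy on normal bases is the right criterion, and a demethylase control would add nothing.

I will prepare libraries as usual from the pool and both pure transcripts. After aligning the reads and filtering for quality, I will calculate the U fraction at position 32 as T calls divided by the sum of C and T calls. The pure samples will show the background error, and duplicate libraries will show repeatability. Then I can report that fraction as my estimate of the pool's composition.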